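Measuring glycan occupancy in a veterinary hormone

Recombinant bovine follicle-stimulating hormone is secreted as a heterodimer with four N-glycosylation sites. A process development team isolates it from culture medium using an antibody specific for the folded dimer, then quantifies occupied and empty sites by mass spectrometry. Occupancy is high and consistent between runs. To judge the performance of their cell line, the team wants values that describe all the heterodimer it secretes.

Consistent runs show that the antibody collects the same molecules each time, but those molecules may be unrepresentative. Selection for shape can enrich glycans anywhere on a protein, including a subunit the antibody never touches. An overestimate of 20 percentage points or more is possible. Little is known about how widely that figure applies, so the team must test its own hormone.

The representative sample comes from tag capture followed by size exclusion. Tag one subunit, prepare two or more independent cultures, and purify half of each through the tag and half with the antibody. Use size exclusion to separate the tag-captured heterodimer from free subunit and aggregates, and inspect it on a native gel.

Under identical analytical conditions, find the glycosylated share of each site's combined glycosylated and unglycosylated peptide signal. Examine the four sites individually, looking for gaps between routes that exceed the scatter between cultures. Use the tag-purified values, identified as such, to judge the cell line. The antibody-purified values remain appropriate for any hormone product made by that route.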